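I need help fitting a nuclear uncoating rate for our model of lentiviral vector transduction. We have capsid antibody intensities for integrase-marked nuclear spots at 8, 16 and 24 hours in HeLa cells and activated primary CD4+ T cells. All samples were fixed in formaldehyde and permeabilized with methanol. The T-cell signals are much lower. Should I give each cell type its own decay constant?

Repeat the staining before fitting, because CPSF6 masking mimics uncoating. Methanol alone uncovers nuclear capsid in HeLa cells, but your T cells also need PF74. Treat them live with 15 µM for 2 hours at 37°C, fix in formaldehyde, then extract with ice-cold methanol for 10 minutes. Validate unmasking in each cell type, use the shortest effective pulse, and check for spot loss against DMSO. PF74 can open and relocate capsids, so measure integrity, DNA exposure and location without it. Even corrected intensities cannot establish an uncoating rate, since capsids share spots. That requires higher-resolution imaging.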